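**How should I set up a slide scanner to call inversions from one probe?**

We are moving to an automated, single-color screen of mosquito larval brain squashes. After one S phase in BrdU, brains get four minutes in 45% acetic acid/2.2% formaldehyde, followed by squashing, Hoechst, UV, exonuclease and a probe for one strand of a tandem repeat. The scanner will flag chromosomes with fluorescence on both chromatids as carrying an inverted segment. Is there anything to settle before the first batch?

**Best answer:** Run as described, your screen could report inversions in normal chromosomes. Even brief exposure to 45% acetic acid can make probe binding independent of BrdU, probably through breaks that let the exonuclease remove either strand. A scanner cannot tell why the second chromatid is bright.

Switch to 13% acetic acid/4% formaldehyde, keeping fixation at 4–5 minutes. Since this is a working recipe from fly testes, first scan fully processed brains that never received BrdU. They should be practically blank. Otherwise, cut the acid further while preserving readable spreads.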